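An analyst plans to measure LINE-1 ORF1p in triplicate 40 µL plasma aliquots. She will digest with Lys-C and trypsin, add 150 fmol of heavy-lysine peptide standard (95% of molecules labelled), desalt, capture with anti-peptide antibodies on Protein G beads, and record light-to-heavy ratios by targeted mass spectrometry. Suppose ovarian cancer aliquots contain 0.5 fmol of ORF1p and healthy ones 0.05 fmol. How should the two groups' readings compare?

The endogenous amounts differ tenfold, but the light channel also counts any unlabelled standard. With 95% of molecules labelled, the 150 fmol spike supplies 142.5 fmol of heavy peptide and 7.5 fmol of light. That light peptide is chemically identical to the patient's, so neither capture nor chromatography removes it. It would need to be well below 0.05 fmol to be negligible, and it is 150 times that amount.

Assuming complete digestion, cancer aliquots give (7.5 + 0.5)/142.5, or 0.056, and healthy aliquots give (7.5 + 0.05)/142.5, or 0.053. Peptide carried over on the antibody could raise both further, although nothing here shows that it is present.

The groups should therefore read almost alike, about 6% apart instead of tenfold, with every sample appearing positive. That gap is comparable to ordinary assay variation, and subtracting a blank leaves the noise of the large background behind. The analyst needs a standard with far less unlabelled peptide and a smaller spike: 5 fmol at 0.1% unlabelled would add only 0.005 fmol. Standard-only and antibody-only blanks should confirm the background before patient plasma is used.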